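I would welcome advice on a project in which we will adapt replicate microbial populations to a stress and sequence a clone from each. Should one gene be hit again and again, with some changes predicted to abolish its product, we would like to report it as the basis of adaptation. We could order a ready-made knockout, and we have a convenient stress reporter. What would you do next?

Repeated hits arise when independent changes in a gene are favoured under your particular conditions. Selection tests those changes, and a full deletion can behave differently. In haploid S288c yeast, evolved PMR1 alleles, including a start loss, improve growth on NaCl plates, while deletion worsens it. Both raise ENA1 reporter expression and lithium resistance, so those convenient assays conceal the disagreement.

Your gene may or may not do this, which makes a pilot worthwhile. Put one apparent null into the ancestor at its native position, giving the control any marker you introduce. Compare it with the knockout, ancestor and evolved clone, both without stress and under the exact selecting condition.

If the reconstruction matches the evolved clone, you can safely write, "This allele is sufficient for the adaptation." Writing "Loss of the gene causes adaptation" from sequence alone would overreach, as would attributing a discordant knockout to residual protein in the evolved strain.

Adopt the knockout only if both it and the reconstruction match the evolved clone. Otherwise, continue with several exact alleles.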